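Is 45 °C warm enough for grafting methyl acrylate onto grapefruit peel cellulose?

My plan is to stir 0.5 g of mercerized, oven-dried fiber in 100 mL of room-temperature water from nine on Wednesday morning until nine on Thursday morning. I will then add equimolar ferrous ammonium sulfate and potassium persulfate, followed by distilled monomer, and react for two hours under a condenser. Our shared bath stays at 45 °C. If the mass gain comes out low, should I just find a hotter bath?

Yes, and I would find it before you begin.

There is a case in which adjusting the reaction misses the real trouble. Dried, mercerized citrus cellulose that goes straight into this reaction gains only a couple of percent, even at 55 °C, and a day of stirring in water lifts that above 80%. Your Wednesday-to-Thursday step already provides those 24 h, so the fiber preparation needs no change.

That leaves the ordinary explanation. At 45 °C, even soaked fiber gains only about a tenth of its mass or less. Run it this way:

1. Keep your first step, with slow stirring. Stay at 100 mL per 0.5 g, because grafting drops sharply at either 50 or 125 mL.

2. Warm the same suspension to 40 °C, add the two salts in equal molar amounts, and stir for 10–15 min. The best absolute dose isn't settled, so try a few millimolar of each and adjust from there. Don't economize on one salt: halving the persulfate is about as damaging as your cool bath, and halving the iron also costs you graft.

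3. Working in a fume hood, slowly add distilled methyl acrylate to 0.24 mol/L, which is about 2.2 mL at your scale.

4. Hold the flask at 55–65 °C for the whole 120 min. Stopping at one hour loses most of the gain. Leave the condenser on and work in air, since nitrogen and degassed water do not improve this preparation.

5. Wash the solid with water and Soxhlet-extract it with acetone for 72 h, so that loose homopolymer is not counted as graft.

6. Dry to constant mass. Subtract the starting dry mass, divide by that starting mass, and multiply by 100 to get the percentage gain.

Keep your schedule as it is, borrow a stirring hotplate and a bath of your own, and graft at 55 °C on Thursday.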